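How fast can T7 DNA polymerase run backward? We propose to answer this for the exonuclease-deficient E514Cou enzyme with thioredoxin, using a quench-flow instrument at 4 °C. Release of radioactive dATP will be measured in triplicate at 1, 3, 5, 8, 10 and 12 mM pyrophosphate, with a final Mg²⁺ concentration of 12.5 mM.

Load pyrophosphate with the enzyme–DNA complex, put magnesium in the other syringe, and keep all six concentrations. Started this way, the enzyme's rates follow a single hyperbola to 12 mM, so stopping at the solubility limit near 5 mM would discard useful data. Repeat the highest concentration with 7.5 mM more Mg²⁺ at the same ionic strength, since curve shape cannot rule out metal shortage. Use only samples quenched before enzyme-free versions of both mixes turn cloudy. Retitrate at fixed free Mg²⁺ if the rate shifts, and otherwise fit the rates as measured, reporting apparent constants.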